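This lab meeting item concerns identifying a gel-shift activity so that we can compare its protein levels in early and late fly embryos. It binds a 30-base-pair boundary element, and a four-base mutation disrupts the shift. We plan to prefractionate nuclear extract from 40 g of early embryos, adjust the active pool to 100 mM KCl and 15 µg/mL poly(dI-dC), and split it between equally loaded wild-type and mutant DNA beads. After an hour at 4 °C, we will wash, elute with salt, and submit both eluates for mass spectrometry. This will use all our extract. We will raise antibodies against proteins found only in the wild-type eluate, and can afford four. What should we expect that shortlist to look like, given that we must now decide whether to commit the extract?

We would like the wild-type eluate to equal the mutant eluate plus our factor. That works when the factor is a substantial share of what sticks to the beads, so let's ask whether ours will be.

Our gel shift looks clean because it uses a trace of probe and separates one complex from everything else. Beads carry far more DNA and collect whatever binds its backbone, its ends or the matrix. Prefractionation and poly(dI-dC) will help, but one binding step at 100 mM KCl probably leaves a rare factor as a minor component, and mass spectrometry will see the rest.

Won't the mutant beads subtract that background? Equal loading removes one bias, but scarce proteins are detected erratically, so even identical eluates would each yield unique names. Four changed bases may also destroy sites for unrelated proteins. Worse, our factor could bind the dense mutant DNA weakly, appear in both eluates and be struck off.

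Nor does one shifted band mean one polypeptide. If the activity is a complex, its subunits could need most of our four antibodies, and none might shift the probe alone.

So we should expect dozens of names, possibly over a hundred, mostly irrelevant. We can be fairly confident the list will exceed four, though its length is a guess, and we would have no extract left to sort it out.

Let's not commit everything as planned. We should freeze aliquots and use a small one to find conditions where wild-type beads deplete the shift and mutant beads leave it. Then we can preclear on mutant beads, run replicate wild-type and mutant purifications, and rank proteins by quantitative enrichment that tracks the eluted activity. Before ordering antibodies, we should translate the leading candidates in vitro, singly and together, and look for the mutation-sensitive shift.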